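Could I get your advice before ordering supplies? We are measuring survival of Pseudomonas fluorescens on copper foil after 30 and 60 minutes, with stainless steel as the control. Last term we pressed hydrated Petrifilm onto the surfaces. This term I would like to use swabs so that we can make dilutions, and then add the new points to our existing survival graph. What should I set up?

Keep separate graphs, because changing samplers could masquerade as extra killing. Although the methods nearly match on steel, film can recover 100–1,000 times more from copper, probably because injured cells revive on gel but perish during swabbing and vortexing.

At both times, use each method on its own equal patch of each metal, with identical culture conditions. Calculate G = mean log10(film count) − mean log10(swab count). G(copper) − G(steel) estimates your foil's specific effect. Plate all the copper swab liquid undiluted, and treat gaps involving blanks as lower bounds.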